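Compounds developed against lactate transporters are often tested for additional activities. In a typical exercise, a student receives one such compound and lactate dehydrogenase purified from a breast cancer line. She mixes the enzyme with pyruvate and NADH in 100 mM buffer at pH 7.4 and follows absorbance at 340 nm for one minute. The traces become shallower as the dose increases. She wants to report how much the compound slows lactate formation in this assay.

When lactate must leave a living cell, its output needs careful interpretation. Internal build-up can offset partial transport inhibition, while slight cytoplasmic acidification can suppress production. Outcomes differ among laboratories, so check each culture by measuring permeability, sustained output and intracellular pH together.

A purified enzyme in strong buffer has neither an export barrier nor a cytoplasm to acidify, so the slopes can be read directly. Fit each initial slope, subtract its matching enzyme-free blank, and divide by the corrected vehicle slope. One minus this ratio is the fractional inhibition to report.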